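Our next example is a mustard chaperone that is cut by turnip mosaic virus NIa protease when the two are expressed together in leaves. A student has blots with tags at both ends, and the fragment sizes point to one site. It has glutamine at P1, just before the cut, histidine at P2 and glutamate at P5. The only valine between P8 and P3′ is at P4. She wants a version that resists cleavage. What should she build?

Most people would change the P1 glutamine to alanine, and here they would be right. That design can fail when P5 is also valine, probably because this valine becomes P4 and the new alanine becomes P1′ for a cut one residue upstream. Such a site calls for alanine at both P2 and P1.

Her P5, however, is glutamate. Slide the cut one or two residues either way, and no valine lands at P4. She should make the single mutant and confirm that fragments disappear, running wild-type and inactive-protease controls alongside.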